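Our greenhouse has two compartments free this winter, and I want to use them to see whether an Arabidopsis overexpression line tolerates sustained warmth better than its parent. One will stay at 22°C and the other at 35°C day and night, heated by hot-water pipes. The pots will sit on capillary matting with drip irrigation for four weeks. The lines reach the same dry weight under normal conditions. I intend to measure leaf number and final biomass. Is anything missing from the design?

The warm compartment needs humidification to at least 80%, day and night. Winter air heated to 35°C becomes very dry, and wet matting does not ensure humid air around the rosettes. Both lines could stall with their roots well supplied, probably through excessive water loss. You might then conclude that neither tolerates 35°C, although Arabidopsis can make leaves at 36°C in humid conditions.

1. Install fogging or vented tents. Check them with a shaded logger at plant height, especially in sunshine and when the roof vents open, and confirm that the temperature still holds.
2. Keep the cool compartment near 60%, so that both have a vapor pressure deficit of about 1.1 kPa.
3. Grow a trial tray of the parent, because the evidence for exactly 80% is limited to one laboratory's practice.
4. Establish both lines for a week at 17°C, then intermix them in each compartment.
5. If either stops making leaves, compare humidities at 35°C before assigning it a heat limit.

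Repeat with the compartments swapped, and present the humidity records with your biomass data.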